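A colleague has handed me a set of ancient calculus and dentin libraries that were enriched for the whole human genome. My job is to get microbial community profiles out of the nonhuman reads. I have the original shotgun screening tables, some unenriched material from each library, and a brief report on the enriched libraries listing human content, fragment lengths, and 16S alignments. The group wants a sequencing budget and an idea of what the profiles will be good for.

The number I have to budget for is reads assigned to OTUs, and the report does not give it. Borrowing the shotgun assignment rate would probably make me promise twice what the calculus delivers. After whole human genome capture, that rate can fall by about half even though 16S alignments are just as common and the library remains less than 1% human. I should not count on longer human fragments to signal better assignment, because the loss can accompany them.

First, I will forecast each library with N × p × r. N is its 16S count after capture, p is its shotgun assignment rate, and r is the captured rate as a fraction of the shotgun rate. I will pencil in 0.5 for calculus and 0.15–0.3 for dentin. That means requesting roughly double the shotgun depth for calculus and warning everyone that dentin may never provide a usable profile.

Next, I need my own r, because those figures are only rough guides from one single-round RNA-bait protocol. I will sequence several libraries in both states, analyse them with identical settings, and write down the 16S proportion and the assignment rate separately.

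Before committing to the deeper run, I will measure duplication. It can climb steeply with capture, and I do not want to pay for copies. If assignment has dropped, I will also go through the rejects for host matches, low complexity, and chimeras. These are only leads, as the cause has not been established.

Last, I will pick a rarefaction depth from the assigned counts and compare each pair at that depth. For calculus, I can tell the group to expect much the same phylum proportions from fewer usable reads. Anything involving finer ranks, diversity, or function needs its own paired check before we combine enriched and shotgun data.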